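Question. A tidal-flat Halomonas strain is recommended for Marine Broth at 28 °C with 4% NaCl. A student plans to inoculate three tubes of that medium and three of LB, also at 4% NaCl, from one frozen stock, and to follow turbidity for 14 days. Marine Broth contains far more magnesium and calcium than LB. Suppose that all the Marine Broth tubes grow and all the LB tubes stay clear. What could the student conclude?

Model answer. A dead inoculum, the usual first suspicion, would be excluded by growth from the same stock in Marine Broth.

The comparison, however, tests the new medium at just one level of a factor, chosen for the old medium. Where an organism's response to a factor depends on its surroundings, equal levels need not be equally adequate, so matching that factor does not eliminate it.

The student might reason that NaCl was controlled, and that magnesium or calcium must therefore be lacking. This could assign a mineral requirement to a strain that needs no supplement.

The result would show only that the strain fails in LB at 4% NaCl under these conditions. The salt requirement of Halomonas changes with the base medium, for unexplained reasons, and about three quarters of such failures are reversed by 8% NaCl alone. The student should next use 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, with 20 g as the fallback, keeping the control and the 14 days. Any growth should be confirmed by subculture and recorded with both medium and salt level. If all three levels fail, the strain stays in Marine Broth, and a mineral requirement can be claimed only if adding that mineral restores growth.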